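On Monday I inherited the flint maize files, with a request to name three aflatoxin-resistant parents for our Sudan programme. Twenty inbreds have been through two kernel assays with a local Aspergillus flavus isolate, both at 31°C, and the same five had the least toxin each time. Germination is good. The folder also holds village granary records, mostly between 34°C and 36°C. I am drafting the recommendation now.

Two matching runs tell me these five resist at 31°C, but the granaries are hotter. I cannot count on that heat to stop the fungus, and it may strip a resistant inbred of its entire advantage.

Before naming anyone's parents, I will split each finalist's seed between simultaneous 31°C and 35°C assays, with both checks, three replicates and two runs, keeping other conditions equal. I will rank the inbreds on whichever of their two toxin means is greater. If all five match the susceptible check when hot, my recommendation will be to bring in more germplasm.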